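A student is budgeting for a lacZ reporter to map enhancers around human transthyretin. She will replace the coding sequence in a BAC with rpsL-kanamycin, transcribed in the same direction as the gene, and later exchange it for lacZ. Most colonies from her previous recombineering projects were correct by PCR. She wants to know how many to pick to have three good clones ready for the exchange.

The telling detail is that her cassette runs with the transthyretin gene, an arrangement known to fail there.

Question 1. Can her earlier success rate tell her how many colonies to pick?

It cannot, because that calculation assumes the intended intermediate is stable in E. coli. Her usable yield could be zero however many she picks. Neither the cassette's own promoter nor its later removal guarantees that the BAC can be propagated meanwhile.

Question 2. What should she budget for instead?

She should reverse the cassette, which works at this locus, by exchanging the cassette-binding portions of her two primers. She should prescreen both junctions in 96-well plates, check positives by digestion and pulsed-field electrophoresis, and retransform. Only clones retaining their digest and streptomycin sensitivity after regrowth count toward her three. The lacZ insert still follows the gene.

Question 3. Should she reverse the cassette for every future gene?

She should not assume so, because the evidence comes from one locus and the cause is unknown. Without a precedent, she should build both orientations and compare their stability.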